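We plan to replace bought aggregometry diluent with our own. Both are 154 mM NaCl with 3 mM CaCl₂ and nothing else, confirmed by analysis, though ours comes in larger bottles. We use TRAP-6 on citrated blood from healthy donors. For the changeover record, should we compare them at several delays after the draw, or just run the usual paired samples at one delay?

Best answer: Judging two preparations at a single setting is risky when each peaks somewhere different. Enzymes that soften leaves vary so much in preferred acidity that one common buffer can make a good one seem dead.

Diluents can do something similar over time. Calcium improves TRAP responses in rested citrated blood, yet at five minutes its response is about 30% down and plain saline appears better. A single delay could therefore misrank those two.

But such a reversal needs candidates that differ, and yours have the same composition. Whatever sample age does to one, it does to the other, so a time course would add nothing. Take your second option. Split each donor's blood, mix 300 µL with 300 µL of each warm diluent, run them together, and record the paired differences.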